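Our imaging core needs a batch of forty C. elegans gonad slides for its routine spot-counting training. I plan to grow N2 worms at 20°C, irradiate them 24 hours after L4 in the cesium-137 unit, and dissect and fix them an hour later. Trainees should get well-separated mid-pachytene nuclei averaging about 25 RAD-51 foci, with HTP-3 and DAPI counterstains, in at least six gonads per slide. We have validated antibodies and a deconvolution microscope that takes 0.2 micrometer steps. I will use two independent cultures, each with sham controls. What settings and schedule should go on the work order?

The setting I still lack is the dose, and I can't reliably calculate it from a target of 25 foci. Breaks rise roughly in proportion to dose, but visible RAD-51 foci also depend on loading during that first hour, staining efficiency and whether neighboring spots resolve. I expect the answer to lie in the tens of grays, though I could easily be off twofold. Guessing risks forty slides that are too sparse or too crowded to teach from.

Normal meiotic breaks will contribute several foci per mid-pachytene nucleus in N2. That is harmless, since trainees count the total and the shams show the baseline. An hour should allow substantial RAD-51 loading while leaving little time for nuclei to move along the gonad or for extra apoptosis to disrupt the region. Counts may still be climbing then, so any calibration will hold only for that interval.

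Adults 24 hours past L4 should have a long, orderly pachytene zone, and HTP-3 with DAPI will identify it. Deconvolved 0.2 micrometer stacks should separate most of 25 spots in nuclei this size. Dissecting the usual fifteen or so worms per slide should leave six usable gonads. Only the dose seems uncertain enough to justify extra work.

The work order will specify a small pilot at 0, 10, 25, 50 and 75 Gy, two slides each, with exposure times taken from the unit's current dose rate. I will pick L4s on day one, hold them at 20°C, irradiate 24 hours later and fix at 60 minutes, then stain and count about fifty mid-pachytene nuclei per dose by day four. The dose giving about 25 resolvable foci, interpolated if necessary, goes on the following week's order for forty slides, twenty per culture including shams, on the same schedule.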